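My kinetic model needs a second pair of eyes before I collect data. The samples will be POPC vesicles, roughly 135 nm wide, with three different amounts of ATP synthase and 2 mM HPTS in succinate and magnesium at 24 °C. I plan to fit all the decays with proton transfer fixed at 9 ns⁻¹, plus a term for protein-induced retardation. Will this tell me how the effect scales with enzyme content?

Your retardation term would absorb a nearly twofold slowing that occurs in these vesicles with no protein at all. Add an identically loaded, zero-enzyme sample to the series. Gel-filter all four on G-25 after the reconstitution step, or residual external HPTS will make the decays look too fast. Collect at 470 nm with 400 nm excitation, and fit each early decay with a free rate and your instrument response. You needn't resolve why trapping slows the dye. Replace the fixed constant with your zero-enzyme measurement and plot the changes from there.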